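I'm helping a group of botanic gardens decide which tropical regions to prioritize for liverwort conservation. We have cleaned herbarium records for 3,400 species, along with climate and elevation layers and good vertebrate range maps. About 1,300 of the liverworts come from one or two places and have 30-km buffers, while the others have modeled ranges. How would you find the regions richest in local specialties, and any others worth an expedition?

Your most consequential decision is how much those 1,300 species count. Many will be more widespread than their specimens suggest. The customary weight, one over range area, concentrates their whole contribution where a botanist happened to stop, so a field station can rival a real center of endemism.

1. Keep the full species list and use **weight = 1/(area + c)**, trying **c = 60,000 km²** first. It is deliberately around twenty times a buffer's area. A one-site liverwort then counts 2.5 times as much as one spanning 100,000 km², down from 35 times, and still far more than a pantropical species.

2. Total the weights on an equal-area grid and treat the best 10% of land as candidate centers.

3. Make a panel of maps using 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Wide spacing matters, since several small constants can agree simply by sharing the same artifacts.

4. Pick the first map in that series where buffer-sized flecks have mostly gone but thoroughly documented small centers remain. Tell the gardens which priorities shift between panels. Do inspect them, because 60,000 km² has only visual support, and plants truly confined to single summits may call for less. Too much damping leaves little more than a species count.

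5. Compare your chosen map with smoothed record density. To estimate the leftover bias, fit a random forest predicting log rarity score from record density, climate, elevation, biogeographic realm and vertebrate rarity. Tune it by spatial cross-validation, then predict with density set to its maximum everywhere.

6. Outline the centers again from that prediction, and be prepared for a substantial share of the original area to drop out. Regions that hold up are your firmest priorities. Newly appearing ones are expedition targets that need specimens to confirm them.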